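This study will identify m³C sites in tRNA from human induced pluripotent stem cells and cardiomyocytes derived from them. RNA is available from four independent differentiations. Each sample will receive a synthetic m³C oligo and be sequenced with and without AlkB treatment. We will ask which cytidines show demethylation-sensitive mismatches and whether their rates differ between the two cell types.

A rushed map could miss sites by using an enzyme chosen for low fidelity or m¹A bypass, since neither ensures read-through at m³C. We will therefore use ProtoScript II, an M-MuLV derivative that nevertheless traverses m³C with heavy misincorporation. Reactions will contain the manufacturer's buffer, 1 mM dNTPs and 10 mM DTT, and run for one hour at 42 °C plus 16 hours at 35 °C.

Because its advantage is not established in every context, we will monitor stops and mismatches on the oligo. Candidates will initially require 20 reads, 20% mutation and at least a halving after AlkB.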